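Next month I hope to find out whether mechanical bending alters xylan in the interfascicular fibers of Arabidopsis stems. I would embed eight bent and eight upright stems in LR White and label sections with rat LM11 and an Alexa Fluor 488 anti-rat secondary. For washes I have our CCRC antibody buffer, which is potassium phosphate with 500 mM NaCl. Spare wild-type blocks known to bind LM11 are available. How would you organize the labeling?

Settle the buffer first. LM and JIM antibodies label Arabidopsis LR White sections less consistently with 500 mM NaCl washes, which could mimic a bending response.

Prepare 10 mM potassium phosphate, pH 7.2, with 100 mM NaCl for washes and secondary dilution. It works with LM11, though the size of any improvement is uncertain. Using adjacent sections from your spare blocks, label about three slides per buffer, plus no-primary controls, with everything else identical. Repeat another day.

Keep your buffer if both always work well. If 100 mM gives brighter or more repeatable specific labeling, use it for all sixteen stems.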